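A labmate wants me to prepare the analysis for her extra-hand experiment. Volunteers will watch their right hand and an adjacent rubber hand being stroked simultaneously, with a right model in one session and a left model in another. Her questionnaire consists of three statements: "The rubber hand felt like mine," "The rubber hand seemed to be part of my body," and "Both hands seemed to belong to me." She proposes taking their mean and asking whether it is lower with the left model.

A comparison of left and right models makes me check what goes into the mean. Including a rating of touch on both hands would dilute the effect, since that rating stays high with a wrong-sided hand while ownership drops. Her three statements, however, all ask about ownership, and none asks where the stroking is felt. Their mean is therefore already an ownership score and is appropriate for this question. I will average the three items within each session and run the paired comparison as she proposed.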